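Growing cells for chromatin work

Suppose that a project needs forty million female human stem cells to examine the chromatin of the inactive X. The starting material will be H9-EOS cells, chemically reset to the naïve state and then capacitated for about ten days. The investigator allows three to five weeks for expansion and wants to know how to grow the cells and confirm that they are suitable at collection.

The choice that matters most is the expansion medium, and it should be E8. Resetting and capacitation restore inactive X marks in roughly nine cells out of ten. XAF, which contains XAV939, Activin A and FGF2, looks like the natural next medium because it maintains Wnt inhibition. For reasons that are unknown, however, cultures lose the marks faster in it. Expect around a quarter of cells to be eroded after three weeks in XAF, compared with a tenth in E8. By seven weeks, bulk XIST vanishes in XAF, while E8 keeps it close to the three-week level.

1. When capacitation ends, collect RNA and fix coverslips to serve as a baseline. Freeze a bank of cells.
2. Change to E8 and feed every day. A workable routine uses Geltrex, 5% oxygen and passaging with 0.5 mM EDTA or TrypLE, followed by 24 hours in 10 µM ROCK inhibitor. These handling details have not been shown to reduce erosion.
3. Measure XIST by quantitative PCR every few passages. This reveals a decline but cannot prove inactivation, because naïve cells express XIST too.
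4. Combine H3K27me3 immunostaining with RNA-FISH for XIST and XACT at baseline, three weeks and collection.
5. Count a cell as eroded if it lacks both the XIST cloud and the H3K27me3 domain. XACT alone is no reason for rejection, since it can persist on an X with both marks. Bulk XACT also appears unhelpful, being similar in eroded and freshly capacitated cultures.
6. Should erosion rise, try the bank first, and check the marks after thawing.
7. For any conclusion about dosage, confirm silencing by nascent RNA-FISH or single-cell allelic expression, without assuming that inactivation is random.

Protection should not be assumed to last indefinitely, as conventional E8 cultures can be almost wholly eroded. The investigator should therefore collect at the first E8 passage that yields forty million cells.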